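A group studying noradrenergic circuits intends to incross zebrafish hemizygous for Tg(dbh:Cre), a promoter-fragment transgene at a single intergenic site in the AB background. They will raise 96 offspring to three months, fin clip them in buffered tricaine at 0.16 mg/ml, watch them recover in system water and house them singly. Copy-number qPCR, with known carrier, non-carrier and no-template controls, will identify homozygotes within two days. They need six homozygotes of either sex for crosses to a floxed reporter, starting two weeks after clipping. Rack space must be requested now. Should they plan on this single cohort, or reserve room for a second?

A quarter of 96 gives me 24 expected homozygotes, with a standard deviation of a little over four, against a requirement of six. Even if half the fish died during rearing, I would expect twelve, with only about a one percent chance of falling short. That arithmetic assumes homozygotes survive and are identified as reliably as their siblings, so I need to consider whether two copies make a different fish.

The dbh name gives me pause, because animals deficient in noradrenaline might develop poorly or respond differently to anesthesia. If Cre were knocked into the native gene, the clipping could endanger precisely the fish they want. But this is a promoter fragment inserted at an intergenic site, leaving both native dbh copies intact. I see no reason to expect selective losses at a standard dose of buffered tricaine with observed recovery. Doubled Cre expression or disruption of an unrecognized regulatory element remains possible, but nothing here suggests either, and it would have to remove about three quarters of the homozygotes to bring the expectation down to six.

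Could carriers differ in copy number in a way that confuses the qPCR? Transgenes can form tandem arrays, and independently segregating insertions would give several dosage classes. With a single site, though, any array should be inherited as a unit, so homozygotes should read at twice the known hemizygous carrier. Fin clips vary in DNA yield, which the assay's ordinary reference normalization handles. There should also be enough candidates to set aside borderline calls.

Sex ratios can swing widely between zebrafish clutches, but either sex will serve for the reporter crosses. Maturity varies with growth too, yet AB fish are usually breeding by three and a half months, and the surplus lets the group choose well-developed individuals. Genotyping within two days keeps isolation brief, and two weeks is adequate recovery from a fin clip.

They should plan on the single cohort and request rack space for that alone.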